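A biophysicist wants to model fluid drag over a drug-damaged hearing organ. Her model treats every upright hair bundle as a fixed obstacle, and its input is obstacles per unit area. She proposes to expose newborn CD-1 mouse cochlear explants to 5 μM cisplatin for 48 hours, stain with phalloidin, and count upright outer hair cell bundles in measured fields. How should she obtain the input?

Every bundle either has a detectable cell body or lacks one, so the total is B = W + R, where W counts the former and R the latter. In these cisplatin-treated explants, somewhat under a tenth of outer hair cells fall into R. A close survival comparison therefore needs a body stain to isolate W.

Her model, however, needs obstacles, and an upright bundle qualifies whatever lies beneath it. For field area A, the required density is (W + R)/A = B/A. She should count the bundles as planned and divide by area.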